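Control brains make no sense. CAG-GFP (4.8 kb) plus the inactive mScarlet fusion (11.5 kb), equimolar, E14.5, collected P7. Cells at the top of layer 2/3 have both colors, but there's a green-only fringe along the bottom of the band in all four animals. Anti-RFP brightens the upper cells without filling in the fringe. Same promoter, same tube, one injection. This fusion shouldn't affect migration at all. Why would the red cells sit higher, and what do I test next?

Most likely the size difference makes the two plasmids label slightly different birth cohorts. The tissue probably acts like a gel, so the 4.8 kb plasmid travels farther and reaches older cells already leaving the ventricle, which settle deeper. The 11.5 kb plasmid mainly reaches cells at the ventricular surface, whose later-born neurons carry both colors and settle on top. Equimolar mixing wouldn't prevent that. Simple dilution fits poorly because it should cost the upper cells their red.

I'd test these possibilities in order:

1. Plasmid size biases delivery. Run both preps uncut on a gel, since lost supercoiling may add to the bias. Co-electroporate GFP with either size-matched CAG-mScarlet or a version padded to 11.5 kb with noncoding DNA. A fringe only with the large version implicates size, and swapping fluorophores checks for a brightness artifact. EdU given about a day later should label mainly the upper cells if birthdate explains it.
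2. The fusion is less stable in deeper neurons. Suspect this if neither control gives a fringe. Finding mScarlet RNA in your existing green-only cells would support it, and moving the tag may help.
3. The inactive fusion affects positioning, perhaps by sequestering partners. Compare the depth of all green cells with GFP-only littermates. An unchanged distribution argues for labeling bias, so start here if you have those sections.

For the real experiment, compare size-matched active and inactive constructs, pad the GFP plasmid to the same length, and don't use green-only cells as internal controls. If the mismatch persists, express GFP and the fusion from one plasmid.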